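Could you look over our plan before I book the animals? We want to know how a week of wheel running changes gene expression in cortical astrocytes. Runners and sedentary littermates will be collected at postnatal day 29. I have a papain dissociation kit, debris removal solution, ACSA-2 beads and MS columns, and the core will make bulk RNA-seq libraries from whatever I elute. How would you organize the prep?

Order anti-O4 beads too. At this age, ACSA-2 alone may give only about 60% astrocytes, with a third of the cells being O4-positive oligodendroglia. They survive debris removal, and some probably carry the ACSA-2 antigen. Removing them first should bring you near 85%.

Work in cold PBS with 0.5% BSA, checking volumes against your datasheets.

1. Clear debris and red cells, then block Fc receptors for 10 minutes.
2. Incubate with the recommended dose of anti-O4 beads for 15 minutes at 2–8°C. Wash, pellet (300 × g, 10 minutes) and resuspend in 500 µL.
3. Run a rinsed MS column on the magnet, keeping the flow-through and three 500 µL washes.
4. Only then pellet those cells and label for 15 minutes with 10 µL ACSA-2 beads in 100 µL total.
5. Wash, capture on a fresh column, rinse and elute off the magnet in 1 mL. Repeat on another column.

These purities rest on little evidence, so first sort one suspension both ways and stain for ACSA-2, O4 and viability. Check runners and controls separately, since uneven contamination could resemble an exercise effect.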